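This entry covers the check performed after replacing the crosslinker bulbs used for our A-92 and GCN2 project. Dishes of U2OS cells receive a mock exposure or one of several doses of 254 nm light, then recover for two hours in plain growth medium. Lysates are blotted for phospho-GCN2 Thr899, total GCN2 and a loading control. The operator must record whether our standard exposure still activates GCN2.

Thr899 can be misleading when it is used to judge inhibition by A-92, which may block eIF2α phosphorylation while leaving that band strong. These dishes contain no inhibitor, and the question concerns activation, so read the band in the ordinary way.

1. Select an unsaturated image and inspect the loading control, because clipped bands and uneven loading distort comparisons.

2. Divide the Thr899 signal by total GCN2 in each lane, so that differences in protein abundance are not counted as activation.

3. Divide each ratio by that of the mock-exposed dish, which accounts for background phosphorylation and handling.

4. Record a pass if the standard exposure gives a clear increase that repeats in independent cultures. Increased autophosphorylation is appropriate evidence that the stimulus activated the kinase.

5. If there is no increase, check lamp output and run a known positive lysate to distinguish an irradiation fault from a detection fault.

Setting an A-92 dose is a separate job. Findings on its readouts vary between labs, so compare Thr899 with phospho-eIF2α when you do that work.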